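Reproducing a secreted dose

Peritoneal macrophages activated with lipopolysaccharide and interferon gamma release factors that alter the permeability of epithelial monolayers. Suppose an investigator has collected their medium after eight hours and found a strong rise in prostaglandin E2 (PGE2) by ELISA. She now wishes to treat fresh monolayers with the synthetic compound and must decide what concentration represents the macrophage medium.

An ELISA can show that prostaglandin output rose while overstating how much PGE2 is present. The likely, though unproven, reason is antibody binding to other cyclooxygenase products. Good dilution linearity does not exclude this. For dose matching, use isotope-dilution liquid chromatography with tandem mass spectrometry (LC-MS/MS).

Snap-freeze cell-free medium in duplicate. To one portion, add a known 2–3 ng of PGE2-d4 per mL, then extract the lipids, dry them and take them up in 100 µL methanol. Run a C18 separation in negative mode, following m/z 351.2→271.1 for PGE2 and 355.2→275.1 for the label. PGD2 also produces the first transition, so verify with authentic compounds that it elutes separately. Calibrate the analyte-to-label area ratio against standards in the same run and divide the resulting mass by the volume extracted. Each ng/mL corresponds to 2.84 nM.

Experience varies between laboratories, so test your own kit on the duplicate portion. An ELISA/LC-MS/MS ratio near one supports its use. Repeat the comparison whenever the cells or stimulus change, because the lipid mixture may change too.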